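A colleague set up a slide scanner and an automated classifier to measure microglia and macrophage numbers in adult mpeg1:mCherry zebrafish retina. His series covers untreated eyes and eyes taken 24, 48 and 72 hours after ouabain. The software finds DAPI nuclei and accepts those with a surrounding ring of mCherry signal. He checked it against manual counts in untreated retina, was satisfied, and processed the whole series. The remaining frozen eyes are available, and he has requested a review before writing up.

The acceptance rule needs to change. Essentially all leukocytes in untreated retina express mCherry, but many apparent macrophages in acutely lesioned retina do not. His validation therefore could not reveal the undercount. Adding a second marker while still requiring mCherry would preserve it.

1. Cut 5 µm cryosections and reserve neighbouring sections for identity checks.
2. Block in 20% goat serum for 30 minutes. Apply titrated rabbit anti-zebrafish L-plastin overnight, followed by a far-red secondary for one hour and DAPI. Watch for photoreceptor autofluorescence in the red channel.
3. Scan three or four non-adjacent sections per fish. Outline the region between the bases of the outer nuclear and ganglion cell layers, following the edge of dense DAPI staining where the latter is destroyed. Include the outer layers if he wants whole-retina counts.
4. Accept every intact nucleus surrounded by L-plastin, regardless of mCherry. Reject engulfed pyknotic nuclei, and check the classifier by eye in lesioned tissue.
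5. Report 100 × count / length in µm, measured along the base of the outer nuclear layer. Swelling and thinning make area a poor denominator.
6. At each time point, calculate the reporter-negative fraction as 1 − (double-positive cells / L-plastin-positive cells). This does not separate resident from recruited cells.
7. At each time point, stain neighbouring sections for Mpx and with H&E. Macrophages have irregular outlines, vacuoles and ingested debris, while neutrophils have banded or segmented nuclei. If macrophages dominate and neutrophils are rare, the count approximates microglia plus macrophages. Otherwise, subtract the neutrophil density or report total leukocytes.

The supporting evidence is limited, and these checks do not prove lineage or exclude lymphocytes. Step 6 will show how large the shortfall is in his material. He should not assume that an anti-mCherry antibody would close the gap, since that is untested.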